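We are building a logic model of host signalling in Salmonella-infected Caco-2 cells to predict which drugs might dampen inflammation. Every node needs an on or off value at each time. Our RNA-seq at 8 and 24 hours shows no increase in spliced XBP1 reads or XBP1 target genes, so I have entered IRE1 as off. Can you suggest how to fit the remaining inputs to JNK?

Change IRE1 to unknown first, or the fit may credit its effects to other kinases. Infection can lower RTCB, the ligase that completes splicing, while phosphorylated IRE1 still drives JNK.

Give kinase signalling and splicing separate nodes. Immunoblot RTCB, phospho-Ser724 IRE1 and total IRE1 in phosphatase-inhibited lysates from 1, 4, 8 and 24 hours. Switch the kinase node on wherever (infected phospho/total) ÷ (time-matched mock phospho/total) exceeds one beyond replicate variation.

This behaviour is inconsistent across laboratories, so confirm the band and the JNK link by IRE1 knockdown in your cells.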